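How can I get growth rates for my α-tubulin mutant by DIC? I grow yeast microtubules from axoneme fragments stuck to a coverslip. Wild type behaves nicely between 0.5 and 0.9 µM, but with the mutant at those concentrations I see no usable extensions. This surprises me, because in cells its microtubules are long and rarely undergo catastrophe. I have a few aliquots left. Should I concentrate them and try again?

The rare catastrophes stand out, because they suggest a tubulin that favors assembly. At your loadings it may be polymerizing or aggregating away from the axonemes, and concentrating it would make that worse. Bare axonemes cannot settle this, although pelleting a warmed reaction can reveal such material.

Spend your next aliquot going down. Try pure mutant at 0.5, 0.3, 0.2, 0.15 and 0.1 µM, even though wild type would do nothing over most of that span. If you find a workable range, record several concentrations within it. Fit speed versus concentration to v = kC − b for each protein, using the same microtubule end throughout. Even with no overlap, the slopes let you compare apparent on-rates.

If you find no range, try a 1:1 mutant and wild-type blend at totals of 0.5, 0.7 and 0.9 µM, alongside pure wild type at those totals. Check that 0.45 µM wild type alone fails to grow, so that growth in the blend implicates the mutant. Blending has little track record, and one ratio will not give you the pure mutant's kinetics.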